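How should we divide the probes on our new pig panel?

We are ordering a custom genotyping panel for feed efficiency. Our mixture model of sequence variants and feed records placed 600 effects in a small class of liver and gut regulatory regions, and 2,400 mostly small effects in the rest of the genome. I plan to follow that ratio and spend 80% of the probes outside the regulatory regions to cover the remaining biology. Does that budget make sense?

That ratio cannot set your budget. Outside variants can pick up effects from linked regulatory variants, sometimes by the hundreds and sometimes by the thousands, so your 2,400 could be borrowed signal, additional biology or both.

Before ordering, simulate feed efficiency on your pigs' genotypes with matching heritability, sample size and classes. Make every causal variant regulatory, then move growing shares outside, refitting replicates. Budget for all scenarios that reproduce your counts. If the all-regulatory one does, the counts cannot justify that spending. If little leaks, take the outside signal seriously.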